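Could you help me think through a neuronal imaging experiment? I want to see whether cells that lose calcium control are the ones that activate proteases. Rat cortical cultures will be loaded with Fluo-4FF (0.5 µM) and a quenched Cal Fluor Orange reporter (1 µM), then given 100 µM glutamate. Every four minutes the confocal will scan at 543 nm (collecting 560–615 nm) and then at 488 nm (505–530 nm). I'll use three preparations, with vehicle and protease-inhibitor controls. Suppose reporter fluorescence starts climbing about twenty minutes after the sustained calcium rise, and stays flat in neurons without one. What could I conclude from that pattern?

The comparison is between neurons given the same glutamate exposure, so the question is what else distinguishes those with a sustained calcium rise. Most obviously, they contain much brighter Fluo-4FF. Any leakage into the orange channel would affect them selectively and would not cancel against vehicle or neighbouring cells.

However, the scans are sequential, and Fluo-4FF is barely excited at 543 nm. Leakage would also follow the calcium signal in the same frame, whereas the reporter starts climbing about five frames later. An optical explanation would need the green signal to be invisible in the orange channel when it first becomes bright, yet visible twenty minutes afterwards. In the other direction, the orange dye emits negligibly at 505–530 nm. Crosstalk therefore cannot reasonably explain the pattern.

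Deregulated neurons also differ in volume and membrane integrity. Swelling and dye loss would generally lower reporter intensity, working against the observed rise. Late shrinkage or altered reporter uptake could raise it, but would have to produce a progressive increase from a largely quenched probe. That is less likely than cleavage, and the inhibitor control tests it directly. The informative comparison is with inhibitor-treated cells that still lose calcium control, since an inhibitor that prevented deregulation would flatten the reporter trace for a different reason.

Provided the inhibitor suppresses the rise in those cells, the pattern supports the conclusion that neurons losing calcium control are the ones that detectably activate reporter-cleaving proteases, and that deregulation comes first. The delay is about twenty minutes, with a resolution of roughly four, and includes the time needed to accumulate detectable product. A flat trace means activity below detection. The sequence is consistent with calcium-driven activation, although showing causation would require preventing the sustained rise, and naming the protease would require selective inhibition or knockdown.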